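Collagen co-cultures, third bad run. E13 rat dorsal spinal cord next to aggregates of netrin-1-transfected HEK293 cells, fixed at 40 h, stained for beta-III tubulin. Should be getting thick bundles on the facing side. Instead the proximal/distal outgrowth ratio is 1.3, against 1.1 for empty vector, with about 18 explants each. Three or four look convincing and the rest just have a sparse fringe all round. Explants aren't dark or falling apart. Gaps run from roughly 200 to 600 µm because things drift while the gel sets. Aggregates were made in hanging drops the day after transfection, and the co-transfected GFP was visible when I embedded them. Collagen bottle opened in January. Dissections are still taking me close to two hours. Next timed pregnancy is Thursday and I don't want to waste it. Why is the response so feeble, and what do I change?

Most likely too little netrin is reaching the explants, through wide gaps or weak secretion. Plot ratio against gap in your existing cultures. If the convincing ones are closest, distance is your main problem.

1. Set a collagen cushion first, position pairs 150 to 250 µm apart in a thin overlay, and nudge until it gels.
2. GFP doesn't prove secretion, so blot medium and a high-salt cell extract for netrin before Thursday. Aim for over 50% transfection.
3. Keep tissue in ice-cold L15, embed in batches, and take only the dorsal third to enrich for commissural neurons.
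4. Test the collagen beforehand, replacing it if it isn't firm within 30 minutes at 37°C.

Give a few explants 250 ng/ml recombinant netrin-1. Strong outgrowth implicates delivery, while none implicates tissue or collagen.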